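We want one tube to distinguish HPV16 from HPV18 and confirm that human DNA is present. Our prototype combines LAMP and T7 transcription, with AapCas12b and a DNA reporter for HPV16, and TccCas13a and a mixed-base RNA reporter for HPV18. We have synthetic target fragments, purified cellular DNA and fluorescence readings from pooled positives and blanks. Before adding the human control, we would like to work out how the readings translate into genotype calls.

A reporter fluoresces regardless of which enzyme cuts it. Before the reporter runs low, its cleavage rate above background is roughly

v = aA + bB,

where A and B are the amounts of activated Cas12b and Cas13a, and a and b are their activities on that reporter. Reading RNA fluorescence as HPV18 assumes that a is zero. Yet AapCas12b can cut mixed-base RNA, so HPV16 could mimic a double infection. Blanks make both terms zero, and pooled positives confound them. The procedure follows from separating the terms.

1. Isolate aA by running abundant HPV16 target alone in the full mixture. This is the essential measurement, because interference appears in some laboratories' assays and not in others.

2. Compare every activated enzyme on every reporter with no-target reactions at your working temperature. Use about 100 nM Cas12b and guide, abundant target and 1 µM reporter in amplification buffer. Without crosstalk, TccCas13a can report HPV18.

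3. With crosstalk, make a negligible by choosing poly(U), which AapCas12b spares. Assign HPV18 to HheCas13a, which prefers poly(U), and give AapCas12b poly(T) DNA. HheCas13a may yield no usable one-pot signal, so screen primers and guides and verify it first.

4. The mixed-base channel still contains aA, so TccCas13a can carry only the human control. HPV16 itself must count as evidence of a valid sample, and no signal anywhere means an invalid test. TccCas13a also adds a small term to the poly(U) channel, which lowering that reporter's concentration reduces.

5. Start with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and 2 µM mixed-base reporter for an hour at 56 °C.

6. Run all eight target combinations, including none. For each channel, calculate (F − F0)/(Fmax − F0), where F0 is its no-target reading and Fmax its highest reading. Abundant HPV16 alone must leave HPV18 at baseline. Replace that reporter if stray signal requires activated Cas12b and survives omitting Cas13a.

The three-channel evidence is narrow, so repeat the screen for other buffers, temperatures or Cas12 enzymes. Crude swabs and trace HPV18 amid abundant HPV16 need their own validation.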